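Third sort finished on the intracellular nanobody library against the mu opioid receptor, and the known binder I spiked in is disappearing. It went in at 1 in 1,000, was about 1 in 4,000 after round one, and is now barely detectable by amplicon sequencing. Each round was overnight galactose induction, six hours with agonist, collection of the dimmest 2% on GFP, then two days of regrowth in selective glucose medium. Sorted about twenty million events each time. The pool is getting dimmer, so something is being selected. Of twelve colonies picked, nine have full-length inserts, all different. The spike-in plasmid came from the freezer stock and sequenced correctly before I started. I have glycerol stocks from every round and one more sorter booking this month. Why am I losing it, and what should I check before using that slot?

I'd first suspect that you're collecting the wrong tail for this binder. In yeast, an active-state nanobody can raise agonist-driven output despite competing with G protein, probably by helping more receptor reach the surface. Others inhibit, so you need to measure the direction for yours.

The pool could still get dimmer through reporter or receptor loss, pathway mutations or poor health. Such cells can also outcompete a real inhibitor, and diverse, full-length inserts fit that explanation. Sampling isn't the problem, since round one included about 20,000 spike-in cells.

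Before the booking, I'd check these in order:

1. Run the known binder alone beside an irrelevant nanobody, under exact sort conditions, at zero, sort and maximal agonist doses. If it raises GFP, you're selecting against it. If it inhibits, its fraction inside the actual gate should far exceed the control's. A partial inhibitor may miss the dimmest 2%, so try agonist near EC80 and a wider gate.

2. Test whether dimness depends on the nanobody. Run each round's pool and your twelve clones in glucose and galactose, with and without agonist. Real inhibitors should respond normally in glucose, while broken cells stay dim. If the receptor is also galactose-driven, retransform the plasmids into fresh cells instead. Pathway mutants can also escape pheromone-pathway growth arrest if your strain retains FAR1.

3. Look for a growth penalty. Take a 1:1 mix of binder and control through induction and regrowth without sorting, then measure the ratio. If the binder drops, shorten induction and regrowth.

4. If those pass, check your amplicon primers against the spike-in and sequence a known mixture. Stronger library inhibitors could also be winning, which retransformation would confirm.

If the binder enhances, restart from the unsorted library, since the dim sorts will have depleted similar clones. Collect the bright tail with agonist, and keep the dim tail separately. Then remove constitutive activators by keeping bright-tail clones with normal GFP without agonist, on plates if sorter time is short.

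If host defects are responsible, recover the inserts from round one, or the original library if the binder is too scarce, and move them into fresh reporter cells. Where glucose shuts off only the nanobody, add a counterselection for agonist-responsive cells.

Either way, gate on healthy, nanobody-expressing singlets if you have a tag, and set the GFP window around the known binder, excluding completely dark cells. Try a mock mixture on an analyzer first, and postpone if the binder doesn't separate.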